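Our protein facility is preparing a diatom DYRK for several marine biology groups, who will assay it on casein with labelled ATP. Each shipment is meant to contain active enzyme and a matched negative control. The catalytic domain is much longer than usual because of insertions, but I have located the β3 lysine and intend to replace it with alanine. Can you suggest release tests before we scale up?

Make a small batch of several mutants before deciding what goes in the negative tube. Removing that lysine silences most kinases, but a DYRK with an unusual core may carry on at around half speed. This is a possibility with limited evidence behind it, and a pilot will tell you whether it applies. If customers subtracted such a control as background, they would discard half their real signal.

Prepare your planned variant in parallel with one lacking the catalytic aspartate, one with phenylalanine replacing the activation-loop tyrosine, and others altering unconventional loop residues. Take empty-vector cells through the same purification as a blank.

Match enzyme amounts, stop replicate reactions while product is still accumulating linearly, and avoid saturating the detector. Report 100 × (variant − blank) / (wild type − blank). Scale up a variant that remains soluble and scores near zero, and repeat that measurement for each lot.

State on the datasheet that the value applies to casein. Also explain that it doesn't predict dominant negativity, which can be strong in partly active mutants and absent in inactive ones.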